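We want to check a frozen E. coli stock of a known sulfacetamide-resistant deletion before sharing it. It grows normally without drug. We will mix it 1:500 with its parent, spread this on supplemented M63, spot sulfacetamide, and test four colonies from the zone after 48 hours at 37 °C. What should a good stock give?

Best answer: You are timing a handicapped grower by a healthy one's clock, which makes lateness look like loss of function. Weakened bacteria-bursting enzymes get written off this way, because they can sit through a short assay doing nothing visible and then clear the suspension.

Your mutant's handicap is the drug's remaining effect, which its normal growth elsewhere won't reveal. A perfectly good stock may give an empty zone, and you might discard it.

Resistant colonies can take about a week under sulfonamides, even though 48 hours works for other classes. Incubate for seven days with a parent-only plate alongside, and then test your four colonies. Finding the deletion in three or four is strong confirmation.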